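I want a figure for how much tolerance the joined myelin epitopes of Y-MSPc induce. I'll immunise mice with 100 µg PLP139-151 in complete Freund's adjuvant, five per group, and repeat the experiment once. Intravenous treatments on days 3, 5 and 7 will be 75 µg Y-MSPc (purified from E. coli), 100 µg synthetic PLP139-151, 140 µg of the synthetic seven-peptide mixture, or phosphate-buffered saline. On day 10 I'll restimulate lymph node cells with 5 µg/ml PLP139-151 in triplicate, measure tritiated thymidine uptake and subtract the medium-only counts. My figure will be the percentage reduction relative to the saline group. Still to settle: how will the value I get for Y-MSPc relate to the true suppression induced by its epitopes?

The main difference between your treatments, apart from joining the epitopes, is that only Y-MSPc comes from E. coli. Neither saline nor synthetic peptide controls for residual endotoxin, and enough systemic endotoxin can depress lymph node responses, which would inflate your figure. The question is dose. As a rough estimate, a purified preparation containing 10 to 1,000 endotoxin units per milligram would deliver 0.1 to 10 ng per injection, whereas substantial nonspecific suppression in mice generally takes something nearer micrograms. Your animals are also already responding to a large mycobacterial stimulus, and small amounts of endotoxin given with antigen tend to oppose tolerance. Only a heavily contaminated batch is likely to mimic it, whereas repeated intravenous antigen is an effective way to delete or inactivate responding T cells.

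Carried-over antigen could also raise the medium-only counts, so that subtraction exaggerates suppression. However, you harvest three days after the last dose, and all groups already have an adjuvant depot supplying peptide. Background would need to become a sizeable fraction of the stimulated counts to matter, which is unlikely and would show in your raw data.

I would expect your value to approximate the true epitope-induced suppression, with no substantial inflation from bacterial material. An endotoxin assay on the batch would check that assumption, and a preserved recall response to mycobacterial PPD would confirm specificity. Report it as the percentage suppression of day-10 lymph node proliferation to PLP139-151 at this dose, since it doesn't measure tolerance to the other epitopes or how long that tolerance lasts.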